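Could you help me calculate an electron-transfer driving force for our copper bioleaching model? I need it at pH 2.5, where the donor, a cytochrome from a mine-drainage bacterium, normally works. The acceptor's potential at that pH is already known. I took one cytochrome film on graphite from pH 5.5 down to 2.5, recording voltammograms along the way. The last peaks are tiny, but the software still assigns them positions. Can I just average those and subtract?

First establish whether the cytochrome survives pH 2.5 on graphite. Living in acid does not guarantee this, because an electrode can permanently inactivate a protein that remains folded in the same buffer. Your tiny peaks could belong to altered molecules, and their error would pass straight into the model.

Prepare a separate film for each of several closely spaced pH values. Measure each at 5.5, at its target and again at 5.5. Divide the last baseline-subtracted peak area by the first, and compare with a film transferred equally often at 5.5.

If the wave stays clear at 2.5 and recovers like that control, use its midpoint in ΔG = −nF(E_acceptor − E_donor), where n is the electron count and F is the Faraday constant. Both potentials need the same reference scale. For one electron, a 50 mV error costs about 5 kJ/mol.

Otherwise, leave those peaks out. Validate another surface in the same way, or do a solution redox titration at 2.5. A partner protein might restore a mediated signal, but that peak's position depends on kinetics and cannot supply your potential.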